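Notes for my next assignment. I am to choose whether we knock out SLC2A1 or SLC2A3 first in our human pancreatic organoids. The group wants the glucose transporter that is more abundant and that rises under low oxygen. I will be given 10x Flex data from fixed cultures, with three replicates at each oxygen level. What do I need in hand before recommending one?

Ordinarily I would rank the summed gene counts, but a sum can conceal one probe doing nearly all the counting. I'll pool raw probe counts by cell type and sample, then compare totals and normalized oxygen fold changes. If a gene's probes agree on the change, its sum stays. Disagreement beyond replicate scatter, sparse probes, or signal clearly above ambient in supposedly negative cells sends me to another assay. Even balanced probes wouldn't guarantee equal detection of the two transporters, so I'll confirm their ranking by digital PCR before choosing the knockout.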